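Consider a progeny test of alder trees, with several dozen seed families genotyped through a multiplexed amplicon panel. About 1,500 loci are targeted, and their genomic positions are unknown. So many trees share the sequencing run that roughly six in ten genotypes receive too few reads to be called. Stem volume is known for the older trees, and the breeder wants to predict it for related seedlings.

Suppose read sampling leaves each call observed independently with probability q. With centered genotypes x, the relationship between trees i and j is proportional to Σₖ xᵢₖxⱼₖ. Mean filling zeroes each term unless both calls exist, leaving a fraction q². At q = 0.4, only 16% contribute.

Estimating gaps from other loci lets the remaining terms contribute. Each estimate worsens as q falls, but there is more lost information to regain, and summing may accumulate faint signals. This plausible, unproven mechanism would explain why imputation tends to beat means most under heavy missingness, even with median recovery R² near zero.

It follows that the imputer should be chosen by trait prediction:

1. Pool all trees without phenotypes, keeping loci up to 70% missing.
2. Insert means. In ascending order of missingness, fit a 100-tree random forest to each locus's observed calls from the other loci, and insert its continuous predictions.
3. Iterate until sum((new − old)²)/sum(new²) rises, retaining the prior matrix, or until ten sweeps finish.
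4. Predict stem volume by GBLUP on shared, repeated folds. Adopt forests if they outperform means, checking within provenances too.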